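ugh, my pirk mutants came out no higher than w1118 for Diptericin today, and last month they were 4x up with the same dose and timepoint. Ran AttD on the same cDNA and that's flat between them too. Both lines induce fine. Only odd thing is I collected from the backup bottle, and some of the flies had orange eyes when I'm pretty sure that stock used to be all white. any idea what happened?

Your backup bottle has most likely been contaminated with another stock, or mislabelled. Orange eyes in a white stock usually mean a mini-white transgene has come in. If that was the pirk bottle, many of your flies could be heterozygous or wild type, which would explain normal induction with no boost in either peptide.

The quickest check is to run pirk on today's cDNA, alongside last month's if you kept it. If your allele normally lacks the transcript, its return pretty much settles things. Then genotype about eight single flies of each eye colour, with w1118 and a known mutant as controls. Check the allele's description too, since some pirk alleles are insertions carrying mini-white. With one of those, the white-eyed flies would be the suspects.

Set that bottle aside and repeat from the main stock once it genotypes correctly. Don't just pick out white-eyed flies, because eye colour won't reliably track pirk after interbreeding. If both copies are mixed, reordering is easiest, or you can rebuild from genotyped single pairs using virgin females.

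If the flies turn out to be true homozygotes, check the w1118 stock and compare its normalised values with last month's, as the control may have gone up. Then repeat with fresh bacteria, adding a lower dose and a later timepoint.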